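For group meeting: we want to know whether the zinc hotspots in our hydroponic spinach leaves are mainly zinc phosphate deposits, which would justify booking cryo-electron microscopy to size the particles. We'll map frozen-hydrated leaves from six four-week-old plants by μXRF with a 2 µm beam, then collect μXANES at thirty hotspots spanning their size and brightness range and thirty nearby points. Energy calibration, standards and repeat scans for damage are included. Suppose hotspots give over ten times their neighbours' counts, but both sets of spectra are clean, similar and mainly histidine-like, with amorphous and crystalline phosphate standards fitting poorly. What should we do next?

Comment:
A hotspot spectrum averages all the zinc along the beam's path, so our first question is whether surrounding tissue could hide a phosphate deposit. A 2 µm beam still passes through a good depth of leaf, and a small particle could be outweighed by dissolved zinc above and below it. But the neighbouring points estimate that background, and the hotspots are over ten times brighter. Roughly nine tenths or more of their signal therefore comes from whatever makes them hot. If that excess were mainly phosphate, phosphate should dominate the fit.

Could the brightness itself distort the answer? Self-absorption in a concentrated deposit, or detector dead time, can flatten the white line and make one species resemble another. Both effects grow with concentration or count rate, however, and our thirty hotspots span the range of size and brightness. We would expect a progressive change in shape, and it would be a remarkable coincidence for distorted phosphate always to match the dilute neighbours.

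We should also ask whether we could fail to recognise phosphate, or have destroyed it. Poorly ordered deposits might fit a crystalline standard badly, but the amorphous standard fails too. Frozen hydration limits redistribution, and our repeat scans and calibration cover beam damage and energy drift. XANES is less decisive among similar nitrogen and oxygen ligands, so histidine-like does not establish histidine itself, and a minor phosphate fraction could escape the fit. Neither limitation matters much when our question is whether phosphate is the main form.

On that result, we would be confident that the hotspots in these six plants are mainly local accumulations of zinc coordinated much as it is nearby, probably by organic ligands. We will report that reading and leave cryo-electron microscopy unbooked, because the case for sizing zinc phosphate particles would have gone.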